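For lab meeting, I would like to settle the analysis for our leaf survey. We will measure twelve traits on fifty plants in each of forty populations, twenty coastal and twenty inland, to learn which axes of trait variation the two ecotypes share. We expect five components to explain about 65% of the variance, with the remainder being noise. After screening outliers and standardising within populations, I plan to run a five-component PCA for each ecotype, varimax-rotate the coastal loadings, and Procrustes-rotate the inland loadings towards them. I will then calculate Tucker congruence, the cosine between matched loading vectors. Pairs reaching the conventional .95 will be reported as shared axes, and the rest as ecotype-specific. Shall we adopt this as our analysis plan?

The .95 convention comes from psychometrics, where tests are built so that clusters of items measure distinct factors. Varimax then has real axes to find, so the question is how much carries over to leaves.

With only twelve traits, Procrustes might manufacture agreement. But unrelated five-dimensional spaces within twelve dimensions have an average squared cosine of 5/12, suggesting congruences around .6. That is far from .95, so I can drop that worry.

Sampling noise could instead push shared axes below the cutoff. However, you have a thousand plants per ecotype, and your retained eigenvalues should average 1.56 against 0.6 for the remainder. Unless the fifth is close to the noise, both spaces should be well estimated.

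That leaves the axes themselves. Leaf traits are linked through overlapping effects of size, allocation and water use, and nothing makes the shared directions line up with the coastal varimax axes. Suppose the ecotypes share four directions exactly, while each has a fifth perpendicular to everything in the other. If the components are equally strong and varimax spreads the unique direction evenly, every rotated axis is four-fifths shared. Even after perfect Procrustes matching, all five congruences are .80. You would report no shared axes when there are four. Real mixing will be less even, but in this example an axis fails once just over 5% of its variance comes from the unique direction. More plants would not help, and Procrustes cannot undo the mixing because the coastal target stays fixed.

I am sure this failure is possible, though its size in your data is unknown, so I would not adopt the plan as written. Keep the preprocessing and both PCAs, then calculate principal angles between the two spaces by singular value decomposition of the cross-product of their orthonormal eigenvectors. This lets both sides rotate to expose what they share. Compare each ordered angle with those from repeated random divisions of the forty populations into two groups of twenty. Report closely aligned directions within that range as consistent with sharing, and interpret their trait loadings afterwards.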